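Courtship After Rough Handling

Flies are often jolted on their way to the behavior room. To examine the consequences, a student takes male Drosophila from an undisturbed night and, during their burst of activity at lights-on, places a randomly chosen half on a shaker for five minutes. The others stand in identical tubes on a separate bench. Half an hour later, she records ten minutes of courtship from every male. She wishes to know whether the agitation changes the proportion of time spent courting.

The usual analysis compares shaken males with unshaken males, and its weakness is that shaking can remove sleep as well as impose physical stress. This becomes important when treatment lasts many hours. A single 12-hour night of shaking largely spares morning courtship, but the same duration ending four hours after dawn lowers it, and 16 hours lowers it greatly. Interpreting such a deficit requires another group that receives equal total shaking in fewer hours, finishing at the same moment.

The student's males, however, had their full night and were shaken for five minutes when already active. There is no prolonged sleep loss to disentangle, so her two groups are sufficient.

She should score the recordings without knowing the treatment, divide each male's courting time by his observation time, and report the difference between group means with a confidence interval. A Mann-Whitney test is suitable if the scores are strongly skewed. Any clear difference can be read as an effect of brief agitation, measured half an hour afterward.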